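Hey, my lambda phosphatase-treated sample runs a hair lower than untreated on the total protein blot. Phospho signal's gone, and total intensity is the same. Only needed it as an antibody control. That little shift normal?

Yes, that's normal. Phosphorylated proteins often migrate a little more slowly in SDS-PAGE, so removing the phosphates lets them run slightly lower.

Losing the phospho signal while the total intensity holds steady is just what you wanted, because it shows that the antibody depends on phosphorylation and that the protein wasn't simply degraded. Your control worked, so mention the shift in the figure legend and carry on.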